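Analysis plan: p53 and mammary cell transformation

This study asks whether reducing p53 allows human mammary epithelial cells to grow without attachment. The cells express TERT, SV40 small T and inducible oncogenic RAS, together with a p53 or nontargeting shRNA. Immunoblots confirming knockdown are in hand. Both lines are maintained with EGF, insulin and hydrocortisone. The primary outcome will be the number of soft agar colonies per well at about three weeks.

Maintenance medium may let p53-intact cells form enough colonies to produce a false negative. We will therefore pilot two schedules in both lines, including uninduced wells.

One arm will receive supplements continuously. For the other, we will wash the cells and omit EGF, insulin and hydrocortisone from both agar layers and the overlay, with RAS induced from plating. All three supplements will return on day 3. Complete medium with fresh inducer will follow every two to three days, at equal volumes across wells.

The schedule giving sparse control colonies and plentiful knockdown colonies will be fixed for fresh biological replicates, from which we will estimate the knockdown effect. Persistently high controls will prompt a check for serum or pituitary extract and a longer delay. If neither line grows, we will check viability and shorten it. Three days is a working duration supported by only one cell system.

Parallel adherent cultures will test RAS induction and survival without supplements. An effect seen with the delay will be reported as p53-dependent colony formation after transient supplement deprivation, since stress tolerance may contribute.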